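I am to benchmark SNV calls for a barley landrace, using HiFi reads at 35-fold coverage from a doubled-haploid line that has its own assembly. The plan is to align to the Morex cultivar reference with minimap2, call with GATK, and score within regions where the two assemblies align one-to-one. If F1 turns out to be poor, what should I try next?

Most people would blame allele dosage, but a doubled haploid is homozygous throughout, so there are no intermediate dosages to resolve.

What bothers me is that any disagreement with the reference can become a discovery, and nothing tells me how often ordinary DNA produces one. Given enough ordinary cases, infrequent mistakes can outnumber true findings. Malaria geneticists meet this arithmetic when they call every gene they can't disrupt essential: in a mostly dispensable family, technical failures can make up most of the list.

My ordinary cases are reads from barley's abundant repeats. Copies present only in the landrace may be placed on their relatives in Morex, even at mapping quality 60, adding clusters of false SNVs. My scoring regions won't exclude them, and I might wrongly blame the caller. In maize, this can cost more than polyploidy does in other crops. For barley, it's my suspicion.

I won't count on Winnowmap2. It ties with minimap2 in humans but, on limited evidence, gives lower F1 in divergent plants. Instead, I'll simulate reads from the landrace assembly at 10-fold and 30-fold coverage, keep those with over half their bases originating in one-to-one regions, and compare calls with and without that filter. If filtering restores precision and removes any decline with depth, I'll try a closer reference and benchmark again.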